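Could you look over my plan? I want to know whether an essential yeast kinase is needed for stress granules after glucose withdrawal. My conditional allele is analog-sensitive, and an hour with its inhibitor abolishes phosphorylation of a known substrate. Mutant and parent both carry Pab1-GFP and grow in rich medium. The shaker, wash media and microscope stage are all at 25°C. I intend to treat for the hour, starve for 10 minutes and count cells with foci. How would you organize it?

Keep your hour of treatment. The pretreatment I would question is an hour at 37°C, often used for temperature-sensitive alleles, because that can suppress glucose-deprivation granules even in wild type. There I would suggest about 10 minutes in prewarmed medium. Your kinase is switched off chemically and everything stays at 25°C, so that problem does not arise. An ordinary inhibitor and vehicle comparison will do.

1. Grow the mutant and parent to mid-log phase, using three independent cultures of each.
2. Divide every culture. Add inhibitor to one portion and an equal volume of solvent to the other, and incubate for your established hour. The treated parent will reveal drug effects unrelated to the sensitized kinase.
3. Divide each portion again. Wash one sample into glucose-free medium and the other into medium with glucose, which controls for handling. Include inhibitor or solvent in all washes, since kinase activity can return when the drug is removed.
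4. Image at 10 minutes, staggering samples so that none sits waiting. Granules can start to disperse by half an hour, and late images can miss a delay in assembly.
5. Collect parallel samples for your substrate blot to verify that inhibition worked that day.
6. Hide the file labels and score at least 100 cells per sample, using one definition of a focus throughout.
7. For each strain and treatment, calculate induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. Test the genotype-by-inhibitor interaction, treating cultures as the replicates.

If the drug reduces induction substantially more in the mutant than in the parent, you have evidence that kinase activity promotes granule assembly. If both respond normally and the blot confirms inhibition, report that you detected no requirement under these conditions.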